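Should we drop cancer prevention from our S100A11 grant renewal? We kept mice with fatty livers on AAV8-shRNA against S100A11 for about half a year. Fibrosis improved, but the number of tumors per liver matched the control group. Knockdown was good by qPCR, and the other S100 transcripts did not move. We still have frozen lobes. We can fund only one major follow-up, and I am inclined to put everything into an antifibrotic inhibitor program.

Blot those lobes for S100A10 and S100A11 before you choose. Use paralog-specific antibodies, correct for loading, and compare treated with control livers alongside their mRNA values. Long-term S100A11 knockdown can pull down S100A10 protein with no warning from qPCR or a quick cell experiment.

That could skew both sides of your decision. Losing S100A10 can ease fibrosis while increasing tumor numbers in fatty liver. You might therefore fund an overstated benefit and abandon a hidden one, and an inhibitor might not reproduce what your hairpin did.

If S100A10 is preserved, including in any earlier samples, this objection goes away. If it is reduced, budget first for an S100A10-only knockdown at comparable depletion. Score steatosis too, because different labs get opposite answers and you need the direction in your model. Then test attribution by restoring S100A10 during knockdown and using another shRNA. Simple subtraction between groups is unreliable.

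Hidden protection is still a hypothesis, and the depletion may not apply to your mice. Until you have checked, describe your preliminary data as treatment effects.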